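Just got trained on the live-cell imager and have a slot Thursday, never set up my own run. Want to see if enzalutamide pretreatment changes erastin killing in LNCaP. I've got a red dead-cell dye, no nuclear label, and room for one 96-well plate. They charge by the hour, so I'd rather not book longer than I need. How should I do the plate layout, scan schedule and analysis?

Book about 24 hours from erastin addition, scanning every two hours, and pretreat in your own incubator. Seed Monday at roughly 5,000 to 8,000 cells per well on poly-D-lysine, then add 10 µM enzalutamide or DMSO on Tuesday. LNCaP detach easily, so add liquids gently and skip washes.

Fill the outer wells with PBS. The inner 60 fit both pretreatments in triplicate across ten conditions: erastin at 0, 1.25, 2.5, 5, 10 and 20 µM, the top two doses with 1 µM ferrostatin-1, ferrostatin alone, and 1 µM RSL3 as a comparator if available. Match DMSO throughout.

On Thursday, add dye with the treatments, maintaining enzalutamide. Let the plate warm in the imager for 20 to 30 minutes to clear condensation, then take phase and red images at 10x, four fields per well. Check focus before leaving. LNCaP can respond slowly to erastin, so if little has died, return the plate to your incubator and book a single 48-hour scan.

After the final scan, add Triton X-100 to 0.1% and rescan about 30 minutes later to count all nuclei. That gives an endpoint dead fraction, which matters because enzalutamide slows growth. For kinetics, divide red counts by starting confluence and compare areas under the curves, subtracting each pretreatment's no-erastin control. Get three independent runs before testing significance.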